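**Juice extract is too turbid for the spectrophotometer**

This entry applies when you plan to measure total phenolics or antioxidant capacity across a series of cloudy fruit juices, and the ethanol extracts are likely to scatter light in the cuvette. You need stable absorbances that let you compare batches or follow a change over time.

**Action.** Remove the turbidity after the colour reaction has finished.

**Reason.** In one cloudy juice at least, putting the extract through nylon beforehand lowers Folin results by about a fifth to a third. A preliminary spin at 10,000 rpm reads slightly lower still, so changing equipment does not help. The shortfall varies among samples, which can flatten a trend and rules out a fixed correction. ABTS and FRAP are lowered too. DPPH drops by under a tenth with early filtration, and by about another tenth with the fast spin.

**Procedure.**

1. Strain the juice through 400 mesh cloth.
2. Sonicate 1 mL with 4 mL of absolute ethanol for 30 min.
3. Mix the uncleared extract, take your aliquot and run the full reaction, including incubation.
4. Prepare standards, reagent blanks and a sample blank containing no colour reagent.
5. Pass every mixture through 0.22 μm Nylon 66. Treating them alike matters because any dye held by the membrane would exaggerate ABTS and DPPH activity.
6. Read promptly, using 760 nm for Folin, and apply the blank corrections.

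This order gives higher values, although whether they are more accurate remains open.

**If filtration is slow.** Unspun samples are said to pass through the membrane slowly. Before changing the order, divide some typical extracts, including the first and last in your series. Treat one portion as above. Spin the other at 4000 rpm for 10 min, filter it through 0.22 μm Nylon 66 and then react it. Assay both in triplicate. With any untested juice, solvent or membrane, allow for a difference until you have done this.

If the corrected results match, take the faster route. If early clarification reads lower, continue filtering last. Should that be unworkable, clarify all samples identically and report both values and trends as belonging to the clarified extract.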